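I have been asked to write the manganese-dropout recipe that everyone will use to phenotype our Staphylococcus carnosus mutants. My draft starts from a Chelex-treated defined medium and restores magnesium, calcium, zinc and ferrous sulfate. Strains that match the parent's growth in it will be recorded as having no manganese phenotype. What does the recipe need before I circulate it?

The ferrous sulfate needs rethinking. S. aureus ΔrsaC grows poorly without manganese, iron and zinc, yet just 1 µM iron reverses the defect, as manganese does. If iron substitutes for manganese in some enzymes, my draft might hide our mutants too. I should compare each strain with its parent in medium lacking all three metals, with each restored separately at 1 µM, and in my draft. Mutants rescued by manganese stay candidates even when iron also works, pending an independent test of specificity. I will circulate an iron-free base with three separate metal stocks.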